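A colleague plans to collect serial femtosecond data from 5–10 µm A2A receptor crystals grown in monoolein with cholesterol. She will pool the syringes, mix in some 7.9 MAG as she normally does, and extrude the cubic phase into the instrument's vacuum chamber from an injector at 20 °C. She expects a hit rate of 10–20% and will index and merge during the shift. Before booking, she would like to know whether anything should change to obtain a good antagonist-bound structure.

The plan is sound. Small A2A crystals and a modest hit rate do raise the question of injector temperature, because in EROCOC17+4/cholesterol at atmospheric pressure, working at 20 °C gives little more than half the indexed patterns obtainable at 4 °C. Her sample, though, is monoolein going into vacuum. The cold gain is not established for that lipid or that environment. Evaporation already cools a stream in vacuum enough to crystallize undoped monoolein, and her additive is the standard protection.

She should follow her normal sequence.

1. Grow and store the crystals at 20 °C. Shortly before collection, pool the crystal-bearing phase and expel as much free precipitant as is practical.

2. Add 7.9 MAG in small portions through a syringe coupler, following her established recipe, and mix gently until the material is clear and homogeneous. Doping with 9.7 MAG is also an accepted choice.

3. Examine a little of the mixture to make sure that the crystals have survived and are well dispersed.

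4. Load the injector at 20 °C, then tune the flow and sheath gas for steady extrusion in the chamber.

5. Begin with an attenuated beam and inspect the lipid background. Broad scattering around 4.6 Å means that the chains are fluid, although it cannot identify the phase as cubic. If sharp lipid rings show up, stop and review the doping and mixing before using full intensity.

6. Track indexed frames, but judge completion from the merged statistics and the density for the antagonist.

Her expected hit rate is far below the range in which crowding would justify dilution, so she should add only the lipid needed for a stable stream. She should book the run as proposed, with the 7.9 MAG included and the injector at 20 °C.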